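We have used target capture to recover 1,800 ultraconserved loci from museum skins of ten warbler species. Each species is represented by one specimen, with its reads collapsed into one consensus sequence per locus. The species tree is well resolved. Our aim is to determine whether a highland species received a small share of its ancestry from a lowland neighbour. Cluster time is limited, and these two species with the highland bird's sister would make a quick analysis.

That triplet will not decide the question. With single sequences, decisive bpp support for a few percent introgression can depend on which species and which other events are included.

1. We will launch ten-species runs first, on the fixed tree, splitting loci into random halves for economy and replication. A pilot will set the schedule.
2. We will identify major gene flow elsewhere, including between ancestors and between sisters, whose exchanges triplet summary tests miss. Candidates will be fitted in both directions with `thetamodel = linked-msci`.
3. Meanwhile, we will analyse several triplets and sets of about five species containing the lineages involved in those events.
4. Five-species and full sets will be fitted with and without those events.
5. For each direction, we will tabulate the introgression probability φ, its interval and B ≈ Prior(φ<0.01)/Posterior(φ<0.01) under a uniform prior, rechecking at 0.001. B > 100 supports the event, and B ≤ 0.01 rejects it.

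We will claim introgression only if support persists throughout, including with all ten species. Evidence on this sensitivity is thin and does not establish which analysis is right, so conflicting verdicts will be reported as unresolved.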